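Moss creeps into outdoor pots of grass, and stays after the weeding. When soil fungi are tallied as "plant pathogens", a single fungus that probably lives on that moss can swell the count, suggesting disease pressure that the grass may never feel.

Rehydration scores have a stowaway too. Subtracting urine from fluid drunk treats water passed in stool as retained, to the advantage of poorly absorbed milk drinks. In each case the label promises something narrower than the number contains.

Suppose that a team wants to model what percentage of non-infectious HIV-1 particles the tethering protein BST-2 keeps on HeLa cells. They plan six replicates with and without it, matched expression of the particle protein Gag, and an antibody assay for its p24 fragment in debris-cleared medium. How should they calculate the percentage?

They too would be equating a broad tally with one constituent, which is most misleading when that constituent is sparse. Loose p24 is their stowaway. It probably slips past the tether, so the model could let too many particles escape.

Most p24 from restricted cells may lie outside particles: a 5–8-fold difference in medium can be 20–40-fold after particles are spun down. Laboratories report mixed results, so the team should centrifuge equal volumes at 23,000 g for three hours, check that pellet and liquid sum to the starting amount, and model release from the pellets. The medium alone gives a probable lower bound on the fold effect, and should not be converted into a percentage retained.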